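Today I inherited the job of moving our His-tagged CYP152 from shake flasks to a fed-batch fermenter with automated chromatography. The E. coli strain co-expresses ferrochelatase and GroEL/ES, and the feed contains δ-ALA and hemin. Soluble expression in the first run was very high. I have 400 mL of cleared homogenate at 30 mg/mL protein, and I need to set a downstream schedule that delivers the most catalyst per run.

Most people would load the column immediately, trusting the feed to have supplied the cofactor. But at this expression level, perhaps half my enzyme could still be apoprotein, whatever vessel it grew in. I will schedule a 16-hour hold with hemin at 2% of total protein mass, so my 12 g needs 240 mg. Centrifugation, nickel capture and desalting follow. That should fill about three-quarters of the sites and yield around 1.5-fold more holoenzyme. Since I cannot assume the gain transfers to fermenter material, I will check heme content and activity against an untreated sample.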